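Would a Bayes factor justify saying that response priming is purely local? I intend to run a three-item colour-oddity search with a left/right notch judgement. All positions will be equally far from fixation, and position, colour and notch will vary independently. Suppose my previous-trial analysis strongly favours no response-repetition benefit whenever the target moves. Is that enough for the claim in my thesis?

Best answer: Many readers would ask whether some targets are harder to see because they lie further out, but your equal eccentricities dispose of that.

The weak point is that the null refers to one delay and the claim to all of them. However strong the evidence for an absence, it applies only where you looked.

You would be looking at lag one, just where response priming can seem perfectly local. Responses made two or more trials earlier can nevertheless help at other positions. That observation is provisional and its cause unknown, but your thesis could end up denying transfer that is sitting in your own data.

Code roughly eight lags before cleaning the data, and fit them simultaneously. Assess the moved-target benefit at lag one and over a preregistered older window, and compare the two. Also fit a distance-graded history model against both extremes, transfer everywhere and transfer nowhere, checking each against the observed lag profile. Reserve "purely local" for the case where both the lag-one and older estimates exclude a meaningful benefit.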